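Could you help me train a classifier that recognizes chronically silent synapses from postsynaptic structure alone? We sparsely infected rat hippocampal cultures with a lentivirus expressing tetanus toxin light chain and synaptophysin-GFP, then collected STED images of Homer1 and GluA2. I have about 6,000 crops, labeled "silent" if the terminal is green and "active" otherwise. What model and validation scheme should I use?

Fix the "active" labels first. The toxin is an enzyme and can cleave VAMP2 at expression levels that leave GFP invisible, so many of those crops may show silent synapses. A stricter cutoff cannot remove them, and they would corrupt both training and testing.

1. Infect sister cultures on the same day with your toxin virus or a matched synaptophysin-GFP-only virus, at similarly sparse levels.
2. Build both classes from synapses with clearly GFP-positive terminals, on cells without somatic or dendritic GFP. Reporter-only cultures supply the control class.
3. Check both groups on parallel coverslips by uncleaved-VAMP2 staining and evoked FM dye loading.
4. Stain and image the groups together. Start with regularized logistic regression on postsynaptic features, holding out whole preparations for testing.
5. Compare network activity, since the model could learn a culture-wide difference.

Evidence for this hidden silencing is qualitative and from one culture system. Before reusing your old crops, estimate the mislabeled share as f ≈ (q − b)/(s − b). These are the VAMP2-negative fractions of bassoon-identified terminals: q for GFP-negative and s for GFP-positive terminals in toxin cultures, and b for toxin-free cultures.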